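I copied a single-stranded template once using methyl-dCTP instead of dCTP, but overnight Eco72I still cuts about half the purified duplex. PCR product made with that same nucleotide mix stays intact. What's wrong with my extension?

Probably nothing is wrong with it. Copying an unmethylated template once gives hemimethylated DNA, with methyl-C only in the new strand, whereas PCR methylates both strands of nearly every molecule. Methylating either strand alone only partly protects against Eco72I, so expect very roughly half to be cut after 16 hours at 1.8 units per pmol. Your fraction may differ with dose and time, and because your new strand is also methylated outside the CpG.

To check, make the same extension with ordinary dCTP and digest it alongside your methylated extension and PCR product, using equal DNA and enzyme amounts. Sample at 5, 15 and 60 minutes, four hours and overnight. If the control cuts quickly while your duplex cuts slowly and steadily, partial protection explains your result.

If half instead cuts quickly and the rest survives, suspect a mixed population. Look for unmethylated complementary strand or dCTP carried over with the template, particularly if you made it by PCR, and repurify it. Also check that the site lies outside the primer, since that stretch gains no methyl groups.

If you need essentially complete protection, methylate the template strand too. Treating the duplex with M.SssI and fresh SAM will cover the CpG in the Eco72I site, or you can simply use your PCR product. If you need it hemimethylated, always run the unmethylated control and use the shortest digest that finishes it, allowing for some loss of your duplex even then.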